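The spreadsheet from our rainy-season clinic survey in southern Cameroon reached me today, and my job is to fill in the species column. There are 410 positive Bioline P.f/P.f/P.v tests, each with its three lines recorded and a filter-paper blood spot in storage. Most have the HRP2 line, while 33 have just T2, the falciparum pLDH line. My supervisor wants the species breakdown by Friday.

The natural first move is to type "falciparum" wherever either falciparum line appeared. But a lone T2 seems to be how P. malariae and P. ovale usually read on this cassette, so I could erase both from our survey.

Those 33 rows will say "malaria positive, species unresolved". Even "probable falciparum" claims too much. Friday's table will count them as malaria and show them separately until four-species PCR identifies them.

Reports of this cross-reactivity are inconsistent, so I will also send spots with other patterns and see how each species actually reads here.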